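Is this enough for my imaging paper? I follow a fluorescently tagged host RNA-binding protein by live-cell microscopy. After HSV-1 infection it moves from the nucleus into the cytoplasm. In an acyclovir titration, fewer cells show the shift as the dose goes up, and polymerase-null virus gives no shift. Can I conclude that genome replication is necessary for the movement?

Image an ICP4-deficient infection first, because that virus transcribes abundantly without replicating. Your titration and knockout both cut total viral RNA along with genome copying, so either loss might explain the images.

In parallel wells for every condition, check genomes by qPCR and sequence equal amounts of total RNA, spiked before ribosomal depletion. Compare viral reads per million spike-in reads.

If the protein moves without genome amplification, and fractionation confirms it, replication isn't essential. If it stays put, the answer remains ambiguous unless a nonreplicating condition matches an inducing infection's viral RNA.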